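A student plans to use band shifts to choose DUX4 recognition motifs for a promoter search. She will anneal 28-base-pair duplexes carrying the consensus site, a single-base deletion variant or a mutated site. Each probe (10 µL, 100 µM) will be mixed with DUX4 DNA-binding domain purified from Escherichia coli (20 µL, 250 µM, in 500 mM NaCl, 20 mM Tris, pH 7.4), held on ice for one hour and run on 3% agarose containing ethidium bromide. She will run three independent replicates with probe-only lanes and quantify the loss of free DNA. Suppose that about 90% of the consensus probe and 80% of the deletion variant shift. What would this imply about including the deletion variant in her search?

Band shifts were developed to compare affinities using trace amounts of labelled DNA, with protein near the dissociation constant. The fraction shifted reflects affinity because the probe barely depletes the protein and binding is not saturated. Her ethidium-stained version uses far more material. After mixing, she has about 33 µM duplex and 167 µM protein, whereas specific homeodomain binding is typically in the nanomolar range.

Even after binding, over 100 µM protein would remain free, assuming one active protein per duplex. Sites with dissociation constants of 10 nM and 1 µM would then both be more than 99% occupied, despite a hundredfold difference in affinity. Her roughly 330 mM salt will weaken binding, but she cannot assume it does so enough to restore discrimination. The gap between 90% and 80% could easily reflect unannealed strands, staining or dissociation in the gel. A deletion that spoils the spacing between the two homeodomain half-sites could still shift well through just one of them.

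At these concentrations, a basic DNA-binding domain may also bind a 28-base-pair duplex nonspecifically, especially with no competitor DNA. The mutated probe will help here. If it shifts too, the assay shows little specificity. If it stays free, the deletion variant retains some sequence preference, but could still be far weaker than the consensus.

The result would therefore show only that the variant can bind at very high protein concentration, and would not justify including it as a comparable motif. She should titrate protein from subnanomolar to micromolar levels against labelled probe at about 1 nM or less, in roughly 150 mM salt with nonspecific competitor. Competing labelled consensus with each unlabelled duplex would also work. Until the variant shows an affinity reasonably close to the consensus, she should leave it out of the main search.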